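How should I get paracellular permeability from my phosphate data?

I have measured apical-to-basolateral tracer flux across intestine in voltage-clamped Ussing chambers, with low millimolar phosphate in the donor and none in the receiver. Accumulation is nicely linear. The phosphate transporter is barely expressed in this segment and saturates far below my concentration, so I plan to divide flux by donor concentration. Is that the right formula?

Best answer: Reverse both the gradient and the tracer in matched tissue at zero voltage, and see whether the two fluxes agree. Passive flux should be equal in both directions. Saturation only caps a carrier's contribution, and diffusion may be smaller still, even where expression is low. Neither clamping nor linearity excludes this.

If absorptive flux, Jab, exceeds reverse flux, Jba, estimate active flux as Jab − Jba and passive permeability as Jba divided by donor concentration, assuming negligible secretion and edge damage. Until then, label your result apparent total permeability.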